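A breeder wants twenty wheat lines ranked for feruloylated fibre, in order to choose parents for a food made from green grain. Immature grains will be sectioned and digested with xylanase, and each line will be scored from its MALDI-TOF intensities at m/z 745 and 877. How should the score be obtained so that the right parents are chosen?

Start with what contributes to the score. Xylanase releases abundant acetylated oligomers from young grain of at least one wheat cultivar. Natural heavy isotopes give each a companion two mass units higher. Where these are unresolved:

Signal at 745 = any feruloylated ion + M+2 of 743 + background.

The same holds for 877 and 875. The feruloylated term cannot be distinguished in this digest, so the ranking could reward acetylation.

Adding acetylxylan esterase eliminates the second term and leaves small peaks with the masses of feruloylated oligomers. Subtracting or resolving the isotopes is not necessarily equivalent, because the enzyme may also supply the first term.

It follows that each line needs adjacent sections digested with GH11 xylanase at 4.6 U/mL, with and without Orpinomyces CE6 esterase, for 3 h at 40 °C in saturated humidity. Increase the esterase until the 42 Da acetyl ladders are gone. Use whole-section averages, since the remaining peaks are below about 1% of the nonferuloylated signal. Shortlist parents only on peaks that stay above noise in the combined digest.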